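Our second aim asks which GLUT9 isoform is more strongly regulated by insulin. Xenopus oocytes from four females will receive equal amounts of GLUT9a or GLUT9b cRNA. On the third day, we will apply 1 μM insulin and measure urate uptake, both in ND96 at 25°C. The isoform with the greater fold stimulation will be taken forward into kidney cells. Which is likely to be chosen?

Review: This aim bases a lasting choice on ratios obtained in one medium, through a receptor that the host cell provides. When a medium allows only a fraction of the possible response, the small effects that remain need not fall in the same order as the full ones. Ratios also move whenever their denominators do.

As written, I expect GLUT9b to win, with a rise of about a quarter against little or none for GLUT9a. Yet omitting ND96's 2 mM K⁺ reverses the order: GLUT9a roughly triples, while GLUT9b rises by about two thirds. Stronger signalling is probably responsible, although voltage or direct effects on the transporter may contribute. You would therefore drop a highly responsive isoform. Nor is GLUT9a simply the true winner, since without K⁺ GLUT9b starts nearly three times higher, and the two gain broadly similar amounts.

Please add an arm in which both the 30-minute treatment and the 60-minute uptake take place in 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Each buffer needs its own untreated and water-injected oocytes. Tabulate absolute increments beside fold changes, naming the buffer with each ranking. As K⁺-free medium cannot establish the order in vivo, take both isoforms forward.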